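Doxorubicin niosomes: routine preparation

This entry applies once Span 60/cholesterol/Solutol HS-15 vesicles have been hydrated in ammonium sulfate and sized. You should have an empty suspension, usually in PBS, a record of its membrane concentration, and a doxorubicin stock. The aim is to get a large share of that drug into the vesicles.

1. Exchange into 0.1 M Tris, pH 9.0, just beforehand, because this gives roughly twice the entrapment of PBS.
2. Add one volume of 1 mg/mL drug in saline to nine of vesicles.
3. Incubate in darkness at room temperature for about an hour. Skip the 60 °C liposome step, which lowers loading, apparently by collapsing the gradient. Evidence is sparse, so compare a warmed sample once.
4. Assay alongside Tris-filled vesicles and a vesicle-free blank, because gradient-independent uptake and precipitated drug both register as entrapment.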